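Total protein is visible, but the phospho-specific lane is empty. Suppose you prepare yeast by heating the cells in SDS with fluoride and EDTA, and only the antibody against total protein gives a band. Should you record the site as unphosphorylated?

Not yet. Hot SDS extraction can abolish a phospho-specific signal despite those inhibitors. It does so for Cdc34 phosphoserine 97, which glass-bead lysis reveals.

Divide one culture between hot SDS and unheated bead lysis, then probe equal amounts with both antibodies. A specific band found only with beads implicates your extraction, without telling you why it failed.

I would turn toward scarce or absent phosphorylation if both extracts stayed blank while a phosphorylated standard was detected, both directly and when added before lysis. Withhold the negative call until you have run the comparison.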